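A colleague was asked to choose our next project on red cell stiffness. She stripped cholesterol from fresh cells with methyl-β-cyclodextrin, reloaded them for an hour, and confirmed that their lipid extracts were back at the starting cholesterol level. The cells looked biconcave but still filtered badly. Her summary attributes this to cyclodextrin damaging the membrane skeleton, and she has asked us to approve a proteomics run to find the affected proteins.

Most people would first repeat the cholesterol assay, perhaps adding an osmotic fragility test. Both can look normal in cells that still lack the cholesterol-enriched domains of the curved rim, and such cells can remain poorly filterable. Biconcavity also survives domain loss. The case for proteomics assumes that the membrane lipids were restored, so she should first count and locate domains in live cells.

1. Prepare fresh untreated, depleted and reloaded cells from each donor, because cold storage removes domains. Confirm depletion and restoration without overshoot in washed-cell extracts.
2. Dilute mCherry-D4, a non-lytic cholesterol probe, in medium with 1 mg/mL albumin. Spin out aggregates at 20,000 g for 10 minutes.
3. Label suspended cells with 0.55 µM probe for 25 minutes at 20 °C, and wash gently.
4. Attach them to poly-L-lysine coverslips for four minutes, change the medium, and let them spread for four minutes. Take confocal images at once, keeping temperature constant.
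5. Stain a separate attached aliquot with 0.75 µM BODIPY-sphingomyelin for 15 minutes to identify the central domains, which can return without the rim ones.
6. Count rim and central domains on each visible face, and divide rim domains by the total. Check positions on unspread cells in uncoated chambers.
7. Accept reloading as complete only if content, counts and rim fraction match untreated cells, within tolerances set beforehand from untreated replicates.

Scoring position matters most. Brightness cannot replace it, because the probe can bind where there are no domains.

If the rim remains bare, her result neither proves skeletal damage nor excludes cholesterol, and she could try other reloading conditions before paying for proteomics. If everything recovers except filtration, looking elsewhere is better justified. The evidence here is thin, covering one regimen at room temperature, and it does not establish that rim domains cause deformability.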